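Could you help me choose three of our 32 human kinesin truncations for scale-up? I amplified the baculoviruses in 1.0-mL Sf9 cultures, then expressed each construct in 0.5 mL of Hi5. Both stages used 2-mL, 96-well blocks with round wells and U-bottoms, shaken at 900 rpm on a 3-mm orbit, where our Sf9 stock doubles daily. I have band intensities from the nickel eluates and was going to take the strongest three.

A ranking from these bands could discard good constructs whose cells simply sank. At 900 rpm on your shaker, Hi5 are liable to settle, as are Sf9 once infection swells them. Daily doubling of the smaller, uninfected cells does not clear either stage, so your virus stocks are also in doubt.

1. Repeat amplification at 1,200 rpm, and keep that speed through Hi5 expression. Do not ease off after adding virus.
2. Use breathable seals, 27 °C and about 70% humidity, allowing roughly four days at most per stage.
3. Check spare wells of Hi5 and swollen Sf9 at your working volumes, since this speed rests on one laboratory's experience. Look for sediment the moment shaking stops, then count the upper liquid before and after resuspension. A rise means cells had settled.
4. Compare titers and yields for a few constructs with flask controls. If weak stocks remain despite good suspension, amplify again.

Choose your three from the new eluates. There is no known correction factor that would rescue the old intensities.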